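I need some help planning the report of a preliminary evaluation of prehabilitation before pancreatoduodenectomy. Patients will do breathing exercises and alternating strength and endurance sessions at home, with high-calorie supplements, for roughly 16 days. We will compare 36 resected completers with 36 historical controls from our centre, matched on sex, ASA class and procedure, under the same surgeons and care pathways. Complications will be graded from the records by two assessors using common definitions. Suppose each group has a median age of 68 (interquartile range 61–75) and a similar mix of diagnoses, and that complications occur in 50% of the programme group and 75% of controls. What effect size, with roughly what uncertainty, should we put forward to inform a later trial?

Age was not matched, so it could in principle confound the comparison. Explaining a 25-point gap would require a large age imbalance, however, and both groups have the same median and interquartile range. Any residual effect should be small. Shared surgeons, pathways and definitions, with similar diagnoses, also limit the main differences expected with historical controls.

Selection of completers is more relevant, because they may be fitter than patients who stop. As a rough illustration, adding six resected non-completers with the control complication rate would reduce the gap from 25 to about 21 points. Modest dropout would therefore shrink the estimate without removing it, although the actual numbers and outcomes should be reported.

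The counts are 18/36 against 27/36. The report should put forward an absolute reduction of 25 percentage points, with a 95% confidence interval of roughly 3–47, and a risk ratio of 0.67, roughly 0.46–0.97. These intervals ignore matching, which the final analysis should respect. The result is a preliminary association among resected completers that justifies a randomised trial. Given its imprecision, that trial should be sized for a smaller worthwhile benefit: 75% versus 60% needs roughly 150 patients per arm for 80% power at two-sided 5% significance.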